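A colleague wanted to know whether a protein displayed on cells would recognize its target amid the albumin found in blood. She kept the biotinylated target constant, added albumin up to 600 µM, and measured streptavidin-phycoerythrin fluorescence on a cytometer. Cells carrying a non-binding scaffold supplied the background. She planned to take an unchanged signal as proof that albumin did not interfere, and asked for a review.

Her design lacks a baseline for no competition. Abundant albumin can lift the fluorescence of target binders without affecting non-binders, so an unchanged signal could be a gain cancelling a loss. Background subtraction cannot separate them.

She should repeat every albumin concentration alongside an unrelated protein that recognizes the same target and has no albumin affinity, then plot each curve relative to its albumin-free value. Rising together indicates retained binding, whereas lagging behind that reference suggests competition. Support for this effect is limited, so the reference must show its size in her assay.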